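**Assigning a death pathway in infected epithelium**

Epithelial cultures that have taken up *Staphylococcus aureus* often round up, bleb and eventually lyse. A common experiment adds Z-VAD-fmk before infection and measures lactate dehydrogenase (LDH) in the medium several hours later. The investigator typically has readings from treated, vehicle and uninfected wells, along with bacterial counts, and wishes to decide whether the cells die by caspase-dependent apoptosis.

Repeat the drug comparison with a strain lacking staphopain A, alongside its parent and a complemented strain. This secreted bacterial cysteine protease promotes a death resembling apoptosis, and Z-VAD-fmk inhibits the purified enzyme. Rescue may therefore come from disarming the bacterium. Colony counts give no warning, since bacteria without the enzyme invade, escape the phagosome and begin replicating normally.

Most early lysis can depend on staphopain A, so even partial inhibition could matter. How much occurs inside cells is unknown.

For each strain, subtract the matching uninfected readings and express protection as 1 − (drug LDH / vehicle LDH). The mutant kills late, so keep sampling, to ten hours if needed, until there is enough lysis for a drug to reduce.

If the mutant infection still responds, the drug has another target, which could be caspases, cathepsins or calpains. If it does not, the drug was acting either on staphopain A or downstream of it. Use caspase-knockout cells to test the host requirement. Until then, report reduced LDH release without calling the death caspase-dependent.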